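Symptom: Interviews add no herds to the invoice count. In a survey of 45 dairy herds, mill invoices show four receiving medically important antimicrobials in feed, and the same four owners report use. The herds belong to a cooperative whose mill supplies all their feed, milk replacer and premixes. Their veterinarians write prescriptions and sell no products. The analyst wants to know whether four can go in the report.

Diagnosis: Nothing here indicates a fault. Matching invoices and interviews can conceal users where veterinarians sell premixes straight to farms, because those sales bypass the mill and owners may not mention them. In that setting, the count remains a minimum until clinic prescriptions and sales have been checked.

These veterinarians sell nothing, and every premix comes through the cooperative's mill. Any filled in-feed prescription therefore appears on the invoices already collected, and the interviews would be expected to add nobody.

Action: Report four of 45 herds, or about 9%, and state the supply arrangement in the methods. There is no need to seek clinic sales records or adjust the count upward.

For amounts, multiply the kilograms of each medicated feed by its drug concentration in mg/kg and divide by 1000 to obtain grams. Prorate to the survey period, sum by drug and divide by cow-years. Show medically important drugs separately from ionophores, which tend to dominate totals. Label the amounts as purchased, since an invoice does not establish what the animals ate.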